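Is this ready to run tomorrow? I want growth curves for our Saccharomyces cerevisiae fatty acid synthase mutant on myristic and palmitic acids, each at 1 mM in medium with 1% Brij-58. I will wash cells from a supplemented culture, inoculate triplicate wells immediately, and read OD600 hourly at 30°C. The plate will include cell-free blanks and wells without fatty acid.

You will be judging nutrients through the detergent that disperses them, so the pairing of detergent and organism matters. A poor pairing can make a perfectly good food look useless. This happens with lipid-starved Malassezia furfur and M. pachydermatis, which grow on palmitic acid in Tergitol NP-40 but, for reasons still unknown, not in Brij-58.

For that concern to apply, you would need an organism in which Brij either fails or is untried. Yours is an S. cerevisiae synthase mutant, for which it is an established carrier. Your blanks and unsupplemented wells already cover background turbidity and residual growth. Keep the Brij-58 and run the plate as written.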